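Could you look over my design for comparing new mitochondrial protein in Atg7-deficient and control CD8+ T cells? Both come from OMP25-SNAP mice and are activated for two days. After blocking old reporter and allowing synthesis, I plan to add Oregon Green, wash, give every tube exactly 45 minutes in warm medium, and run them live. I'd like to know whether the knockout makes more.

Take your synthesis reading before those 45 minutes. Control cells can lose green signal through autophagy during that interval, so the knockout could look more productive merely by keeping its label.

Wash three times cold and acquire immediately, confirming that staining clearly exceeds tag-negative and freshly blocked controls. Compare genotypes using these background-subtracted medians, remembering that earlier turnover still contributes.

Treat warm incubation as a separate degradation chase, with 20 nM bafilomycin A or vehicle for 30, 60 and 120 minutes. A genotype gap that widens with time and narrows with bafilomycin points to clearance.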